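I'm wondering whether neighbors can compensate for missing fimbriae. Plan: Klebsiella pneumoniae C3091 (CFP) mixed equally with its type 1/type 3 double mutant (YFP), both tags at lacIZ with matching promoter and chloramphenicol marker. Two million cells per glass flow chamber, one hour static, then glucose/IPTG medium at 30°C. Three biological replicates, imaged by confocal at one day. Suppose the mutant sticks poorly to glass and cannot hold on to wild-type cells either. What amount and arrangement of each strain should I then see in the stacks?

Two-color flow-cell imaging works best with bacteria that grow on glass in thin, oxygenated films, express both labels comparably and wash away when unattached. Your one-day Klebsiella biofilm should meet those conditions reasonably well.

One concern is that the labels themselves could decide the competition. CFP and YFP are closely related proteins, and you have matched the insertion site, promoter and resistance marker, so their burdens should be similar. Both strains also carry the same lac disruption, which matters little on glucose. Even a 2% growth difference per generation over twenty generations would shift the ratio only about 1.5-fold, far less than expected from failure to adhere. The channels can differ in brightness, and both proteins need oxygen to mature, but this should not erase one strain from a young, perfused film. Single-strain controls for thresholds and a color swap would help if you need a precise ratio.

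The other possibility is retention without adhesion. Klebsiella makes abundant capsule, and these nonmotile cells will settle during the static hour, so some mutants could become trapped beneath or between wild-type cells. To restore anything like equal shares, that trapping would have to retain both the founders and most of their offspring. Flow starts while the surface is still sparsely covered, before much shelter exists, and exposed daughters will continue to wash away. Trapping should therefore leave only a minor residue.

You should see stacks dominated by cyan wild type, forming attached microcolonies and thicker patches, with total biomass probably approaching that of wild type alone. The yellow mutant should be far below its starting 50%, plausibly a few percent or less as a rough estimate. It should appear as scattered cells or small pockets near the glass or in sheltered gaps, with no substantial yellow colonies or extensive mixing through the cyan structures. That pattern would indicate that neighbors do not compensate for the missing fimbriae under these conditions.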